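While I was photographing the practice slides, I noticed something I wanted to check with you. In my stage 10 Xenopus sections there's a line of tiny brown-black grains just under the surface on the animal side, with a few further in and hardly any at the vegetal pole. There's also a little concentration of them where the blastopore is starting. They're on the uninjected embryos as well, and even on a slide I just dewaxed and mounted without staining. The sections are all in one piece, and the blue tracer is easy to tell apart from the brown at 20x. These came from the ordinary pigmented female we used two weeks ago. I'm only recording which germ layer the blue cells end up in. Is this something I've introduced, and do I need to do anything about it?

No, you haven't introduced anything. Those grains are the embryo's own melanin, and you don't need to do anything about them.

A pigmented female packs melanin granules into her oocytes, mostly just under the surface of the animal hemisphere, which is why the eggs are dark on top and pale underneath. Most stay near the surface during cleavage, while some are carried inwards as the cells divide. The little concentration at the blastopore is normal too. The bottle cells there constrict their outer ends, crowding the pigment into the dark line you use to recognise stage 10 in a whole embryo.

You've also already looked at the right controls. Finding the grains in uninjected embryos rules out the injection, and finding them on the unstained slide rules out the stain. A fixation deposit wouldn't follow that tidy animal to vegetal pattern.

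Since the blue is easy to distinguish, carry on scoring as planned. A few things may help as you go:

- Use the pigment to orient your sections. The dark surface marks the animal side, and the first patch of bottle cells marks the dorsal lip.
- Assign germ layers by position and cell appearance, since pigment isn't a germ layer marker. At stage 10 the layers are only beginning to separate, so record marginal zone cells as presumptive or uncertain where the boundary isn't clear.
- Keep a photograph of an uninjected section at the same settings as a reference, and fix the white balance so that blue and brown stay distinct in your pictures.
- If a heavily pigmented cell is ever hard to call, look at 40x with the condenser aperture opened a little, and check the neighbouring section.

I wouldn't bleach these, as it adds handling and gains you nothing for this readout. A line in your figure legend saying that the brown granules are endogenous maternal pigment is all you need.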